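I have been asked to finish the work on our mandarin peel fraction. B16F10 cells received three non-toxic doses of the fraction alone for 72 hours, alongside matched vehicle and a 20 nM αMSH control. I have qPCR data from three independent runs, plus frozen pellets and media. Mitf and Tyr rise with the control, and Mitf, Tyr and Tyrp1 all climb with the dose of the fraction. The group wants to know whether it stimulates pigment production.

Is treatment with the fraction alone enough to answer this? That design can mislead when the transcripts stay flat. A monoculture lacks the αMSH that keratinocytes supply, so something that only amplifies that signal looks inactive, and I would have to retest it with a dose of αMSH too low to act alone. But these transcripts already rise with nothing else added. There is no negative to explain, and a direct inducer needs no priming, so I will keep the existing design.

I will calculate ΔCt as target Ct minus reference Ct, subtract the vehicle mean to get ΔΔCt, and report 2^(−ΔΔCt), running the statistics on ΔCt. What matters most now is whether the extra RNA leads to pigment. I will measure tyrosinase activity by L-DOPA oxidation at 475 nm, and melanin in both pellets and media at 405 nm. I will subtract fraction blanks and normalize to protein. If those readings also rise with dose, I will report that the fraction induces melanogenesis in B16F10 cells, with no claim about human skin.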